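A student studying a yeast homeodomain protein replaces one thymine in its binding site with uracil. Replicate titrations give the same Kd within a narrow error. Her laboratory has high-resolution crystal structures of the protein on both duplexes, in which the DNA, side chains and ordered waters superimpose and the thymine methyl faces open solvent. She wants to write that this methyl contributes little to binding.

Question 1: When can equal affinities for thymine and uracil conceal an important methyl?

Answer: They can do so when removing the methyl lets the complex adopt another arrangement, which may recover the lost energy. How often this happens is unknown. Without structural information, one would check by comparing cytosine with 5-methylcytosine and by footprinting the duplexes with and without protein.

Question 2: Does that concern apply to her experiment?

Answer: It does not, because she has structures of both complexes and they superimpose. The rearrangement that could disguise a loss is absent, and the methyl touches no part of the protein. Additional analogs and footprints would address a question that her structures have already answered in greater detail.

Question 3: How should she analyze and report the measurements?

Answer: She should make the standard calculation, RT ln[Kd(U)/Kd(T)], with RT equal to 0.59 kcal/mol at 25 °C. A ratio near one gives a value near zero. She can report that value with its uncertainty, cite both structures and keep her conclusion.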